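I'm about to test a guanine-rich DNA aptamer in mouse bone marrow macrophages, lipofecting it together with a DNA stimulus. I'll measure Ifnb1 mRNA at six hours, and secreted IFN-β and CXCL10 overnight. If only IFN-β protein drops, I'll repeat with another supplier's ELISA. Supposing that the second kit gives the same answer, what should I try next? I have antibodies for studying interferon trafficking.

Before using those antibodies, ask why the search has narrowed to interferon. It has done so because one other protein came out normally. Yet when cells cut back translation, certain messages can stay on ribosomes, and if your comparison protein is among them, a cell-wide problem will look like a defect in one pathway.

Human monocytes transfected with ODN2216-like, G-rich DNA behave this way: interferon is silenced along with most protein synthesis, and CXCL10 gets through. Your aptamer and mouse cells may differ, so this is only a suspicion. If it holds, you would be tracking the export of a protein that is scarcely being made, and overlooking the aptamer's toxicity.

Unchanged CXCL10 cannot rule out shutdown. When interferon protein drops and its mRNA doesn't, test translation next. Compare stimulus plus aptamer with stimulus plus an equal mass of a guanine-to-thymine control, and include untreated cells and a viability assay. Around eight hours, add 100 µg/ml cycloheximide and separate lysates on 10–50% sucrose. A shutdown should flatten the polysome peaks. Add equal foreign RNA to about four fractions, then extract and quantify both transcripts. Selective escape should put Ifnb1 in lighter fractions and Cxcl10 in heavier ones. If translation proves normal, turn to trafficking and protein stability.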